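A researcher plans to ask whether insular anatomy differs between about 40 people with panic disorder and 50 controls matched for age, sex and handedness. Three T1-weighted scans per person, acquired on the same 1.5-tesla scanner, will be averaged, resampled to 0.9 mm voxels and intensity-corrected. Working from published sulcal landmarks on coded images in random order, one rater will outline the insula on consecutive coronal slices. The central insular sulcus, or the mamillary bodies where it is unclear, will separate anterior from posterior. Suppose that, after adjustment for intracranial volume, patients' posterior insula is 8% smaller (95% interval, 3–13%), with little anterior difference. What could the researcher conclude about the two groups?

Manual outlining depends on judgment, so the first question is whether one rater's habits could produce this difference. A consistently generous or tight outline would affect both groups alike, because the images are coded, and random ordering spreads any drift across them. Inconsistent tracing would add scatter, which is already reflected in the interval. To create an 8% gap, the error would have to track diagnosis without the rater knowing it. That is unlikely with a shared scanner, shared processing and defined landmarks. Retracing a subset with a second rater would document reproducibility, but rater style bears mainly on absolute volumes.

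A more specific concern is the dividing line. The central insular sulcus runs obliquely, whereas the mamillary bodies define a coronal plane, so the two rules partition the insula differently. If the fallback were needed much more often in patients, tissue could be reassigned between subregions. However, moving enough tissue to shrink the posterior insula by 8% should enlarge the bigger anterior portion by roughly 4–5%, and little anterior difference is seen. That argues against simple reassignment, although the anterior estimate has its own uncertainty. Reporting total insular volume and how often each rule was used would address the point with data already collected.

The researcher could reasonably conclude that this panic disorder group has a smaller posterior insula than matched controls, relative to head size, by about 8%, with values from 3% to 13% compatible with the data. No anterior difference was detected, though calling the effect specific to the posterior insula would require a direct comparison between subregions. The finding is a group-level anatomical association, and it does not establish whether the difference preceded the disorder or followed from illness or treatment.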